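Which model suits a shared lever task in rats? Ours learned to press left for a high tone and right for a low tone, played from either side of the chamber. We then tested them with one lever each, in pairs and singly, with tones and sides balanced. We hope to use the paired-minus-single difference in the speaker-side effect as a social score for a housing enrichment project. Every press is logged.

A binomial mixed model will do, but first find out whether single rats ever refrain from pressing. Two-lever training never required it. Pressing for every tone gives 50% accuracy from either speaker, so your score would subtract an automatic zero and label the entire paired effect social.

For each rat and condition, calculate H, the press rate for its assigned tone, and F, the rate for the other tone. Accuracy is (H + 1 − F)/2. Rats with H far above F need no extra training. Rates that are both close to one make the baseline unusable.

In that case, train go/no-go from a central speaker. Begin with forced-correct trials, reward correct waiting as well as pressing, and build the wait up to your whole response window. Then repeat both conditions, confirming that withholding lasts. The side effect may now turn up in single rats too.

The evidence comes mainly from primates and differs among labs, so check your own animals. Even a surviving pair-only effect needs a matched nonsocial control.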